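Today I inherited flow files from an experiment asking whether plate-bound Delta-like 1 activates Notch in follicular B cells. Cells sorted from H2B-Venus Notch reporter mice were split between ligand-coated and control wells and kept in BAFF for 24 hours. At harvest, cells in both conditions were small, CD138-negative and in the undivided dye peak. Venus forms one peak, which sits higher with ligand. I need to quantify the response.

Can I read brightness as signaling here? That becomes unreliable when B cells head toward the plasma cell fate, since cells with more CD138 are more often reporter-low even after equal numbers of divisions. It is also unreliable in marginal zone cells, about half of which are dim from the outset despite high Hes1 and appear more primed to differentiate.

These, however, are sorted follicular cells that stayed undivided and CD138-negative. Resting follicular cells retain the reporter, and both conditions came from the same starting pool. The ordinary comparison is appropriate.

I will gate live singlets, take the median Venus fluorescence in each well, and subtract the median of reporter-negative follicular cells acquired at the same settings. With a single peak, the median is a fair summary. After averaging replicate wells, I will calculate the ligand-to-control ratio for each mouse and report its geometric mean with a confidence interval across mice.

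If the increase is consistent, I will conclude that the ligand raised Notch reporter activity during the incubation.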